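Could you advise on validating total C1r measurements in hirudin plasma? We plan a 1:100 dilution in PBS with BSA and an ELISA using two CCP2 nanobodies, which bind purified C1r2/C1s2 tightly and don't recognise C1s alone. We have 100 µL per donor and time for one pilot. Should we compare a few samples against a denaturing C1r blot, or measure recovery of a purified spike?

Cross-reaction with C1s would be the usual worry, but you have excluded it. What remains is that your whole estimate rests on one region of a protein packed among others. If packing closes off that region, the signal falls while the amount stays the same. Nerve terminals can look emptied of alpha-synuclein with one antibody although a second still detects it, possibly because aggregation buries the first one's site.

Hirudin inhibits thrombin without removing calcium, so your C1r should remain assembled with C1s and C1q in C1. That complex is your counterpart of the aggregate, and the blot is your second antibody. A free spike might read correctly while the donors' own protein reads low, giving you false confidence.

Choose the blot, and add an unmasking condition to the ELISA. In serum, CCP2 nanobodies can detect little even at 1:100, probably because C1 hides their epitopes. I suspect hirudin plasma will do likewise. Split each sample between your diluent and one containing 5 mM EDTA to dissociate C1, treat purified C1r both ways, and capture for two hours at 37 °C. If the blot shows C1r and EDTA lifts only the plasma readings, use EDTA throughout, including in the standards.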